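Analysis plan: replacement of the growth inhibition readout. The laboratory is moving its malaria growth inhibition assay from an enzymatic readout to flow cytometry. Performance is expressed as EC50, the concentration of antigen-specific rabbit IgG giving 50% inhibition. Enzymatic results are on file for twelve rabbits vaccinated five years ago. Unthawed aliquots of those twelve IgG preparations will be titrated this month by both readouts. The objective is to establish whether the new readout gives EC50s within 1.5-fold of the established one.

Choice of material. Archived IgG is an unreliable comparator when a new vaccine is tested in a later batch of animals. Limited evidence indicates that potency per microgram can shift two- to threefold between identically vaccinated cohorts, and such studies need a comparator immunized concurrently. Here, the same preparations supply both sides of the comparison, so any cohort effect cancels. The archive is sufficient, and no animals will be immunized.

Primary analysis. For each preparation and readout, we will fit a four-parameter logistic curve against log specific IgG concentration and interpolate the EC50. Samples that never approach 50% inhibition will be reported as lower bounds. We will subtract the enzymatic log EC50 from the cytometric log EC50 within each rabbit, then exponentiate the mean difference and its paired t confidence limits. The average agreement will be acceptable if the whole interval lies between 0.67 and 1.5. Individual differences will also be plotted.

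Secondary analysis. This month's enzymatic results will be compared with those on file. A systematic change will prompt investigation of measurement drift or storage damage.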